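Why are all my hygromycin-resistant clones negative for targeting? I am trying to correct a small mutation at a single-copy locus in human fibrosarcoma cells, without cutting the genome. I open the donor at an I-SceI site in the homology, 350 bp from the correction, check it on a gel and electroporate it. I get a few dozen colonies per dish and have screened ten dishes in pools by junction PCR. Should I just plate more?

Resistant colonies arise wherever the donor integrates and expresses its marker, and nearly all such events are off target. Even under favorable conditions, expect only around one targeted clone per thousand colonies, so your screen was small.

Before scaling up, change the delivery. Pre-cut donor can give about threefold fewer colonies than donor cleaved inside these cells, with poorer targeting as well. Degradation of linear DNA is a possible, unproven reason. Use 10 micrograms of circular donor and about 13 micrograms of nuclear-localized I-SceI expression plasmid per 0.8 mL. A few micrograms of I-SceI mRNA can replace the expression plasmid.

Also relocate the site to about 1 kb from your correction, still flanked by homology, because nearby edits are frequently lost.

This advice rests on one experimental system, so compare both preparations yourself, including an uncut, nuclease-free control and equalizing DNA with empty vector. Correct colony counts for plating efficiency. Then screen thousands of colonies, requiring both junctions and loss of the original locus product. Sequence before and after counterselecting for backbone loss.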